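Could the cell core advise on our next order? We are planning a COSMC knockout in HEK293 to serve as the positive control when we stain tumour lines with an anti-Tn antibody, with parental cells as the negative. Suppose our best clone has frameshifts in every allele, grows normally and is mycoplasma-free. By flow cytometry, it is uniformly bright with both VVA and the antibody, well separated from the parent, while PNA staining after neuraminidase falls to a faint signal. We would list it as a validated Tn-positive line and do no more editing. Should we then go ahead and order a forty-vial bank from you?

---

Loss of COSMC is expected to expose Tn because T-synthase needs this chaperone to fold and extend GalNAc into core 1. The first thing to consider is whether the frameshifts might leave some functional protein, since the coding sequence lies in a single exon and mutant transcripts may escape decay. The staining largely settles this. Neuraminidase would uncover sialylated core 1 for PNA, so a fall to a faint signal indicates that little remains. A trace of binding is compatible with background or other galactose-terminated glycans.

Tn could also be hidden by conversion to sialyl-Tn or extension into core 3, as can happen in cells rich in the relevant enzymes. Uniformly bright VVA staining shows that neither route removes enough to matter here. Some anti-Tn antibodies additionally need clustered sites or a particular carrier peptide that HEK293 might lack, but the intended antibody itself stains this clone brightly and separates it from the parent.

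A mixed or unstable population would be a poor basis for a bank. However, every allele is disrupted, there is no dim subpopulation, and normal growth gives little reason to expect rapid takeover by rare Tn-negative cells. Off-target edits and clonal peculiarities would matter if the line were being used to attribute a biological phenotype to COSMC. They matter much less for a staining control, so a rescue experiment or second clone would not change this decision.

With those results, the genotype, two Tn-binding reagents and loss of core 1 would all agree, and the culture would be free of mycoplasma. The clone could be listed with high confidence as a validated Tn-positive control, and the forty-vial bank should be ordered without further editing.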